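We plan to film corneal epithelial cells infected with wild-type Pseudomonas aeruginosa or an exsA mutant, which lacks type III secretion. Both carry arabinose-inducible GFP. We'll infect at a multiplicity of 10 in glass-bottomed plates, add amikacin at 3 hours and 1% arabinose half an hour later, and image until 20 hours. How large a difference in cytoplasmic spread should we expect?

The usual worry is dead bacteria glowing on the cell surface, but you induce after killing them, so they will stay dark. I'm more concerned that your label has to be switched on inside the very organisms whose behaviour you want. Anything applied to a living specimen to observe it can also change it, and if every group gets it, no control reveals the change. In brain slices, recording pipettes can find too few connections between neurons, possibly because fluid spilling from their tips quiets the synapses.

Your counterpart is the induction. For unresolved reasons, arabinose can reduce effector secretion in bacteria carrying that plasmid, and fewer then spread through the cytoplasm. The mutant stays in vacuoles regardless. Expect the gap to look smaller than it really is, by an amount that only a pilot can tell you.

Give wild type a GFP reporter driven by a type III secretion promoter instead, since that needs no inducer. Keep arabinose for the mutant, which cannot activate the reporter. In the pilot, image wild type with each label and compare the fraction of living, invaded cells showing spread. The reporter misses bacteria whose secretion system stays off, and so undercounts those in vacuoles. State your wild-type results as applying to bacteria that express the system.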